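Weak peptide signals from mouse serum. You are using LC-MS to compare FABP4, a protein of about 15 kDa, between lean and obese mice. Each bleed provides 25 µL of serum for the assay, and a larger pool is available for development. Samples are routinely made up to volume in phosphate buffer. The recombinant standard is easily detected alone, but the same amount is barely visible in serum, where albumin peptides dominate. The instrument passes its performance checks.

The likely cause is that abundant proteins are swamping the target. Acetonitrile can remove them, but only start from serum that has not been made up in phosphate. Added salt lowers the solvent percentage at which small proteins fall out, so a buffered sample may lose FABP4 along with its albumin. With water as the diluent, there is usually room to separate small targets at about 60–65%.

To correct the problem, prepare new aliquots as follows.

1. Add 25 µL of pure water to 25 µL of serum.
2. Bring the mixture to 60% with 75 µL of acetonitrile, and mix.
3. Hold it in an ultrasonic bath at 20 °C for 10 minutes.
4. Pellet the precipitate at 12,000 × g for 10 minutes.
5. Draw off the supernatant and vacuum-dry it before digestion.

Try this on the pool first, since the salt effect is not well quantified and each target behaves differently. Cover 45–70% at five-point intervals, using 50 µL × f/(1 − f) of solvent for each fraction f. Inspect both pellet and supernatant by protein stain and FABP4 immunoblot, spiking the pool if necessary. Settle on the lowest percentage that removes albumin without removing FABP4.

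If albumin persists, check that nobody has cut the solvent to 50% to protect the target, as precipitation is incomplete there. Check also for urea, which may keep albumin dissolved. Acetonitrile partly denatures proteins without its help.

If the gel looks clean but the signal is still weak, look for FABP4 in the pellet. Eliminate any saline or buffer, including ammonium bicarbonate. Then increase the water, with solvent in proportion, before trying a lower percentage.

If results are erratic, compare replicate spikes of intact FABP4 made before and after precipitation, in both lean and obese serum. Labelled peptides added afterwards cannot reveal what the pellet took.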